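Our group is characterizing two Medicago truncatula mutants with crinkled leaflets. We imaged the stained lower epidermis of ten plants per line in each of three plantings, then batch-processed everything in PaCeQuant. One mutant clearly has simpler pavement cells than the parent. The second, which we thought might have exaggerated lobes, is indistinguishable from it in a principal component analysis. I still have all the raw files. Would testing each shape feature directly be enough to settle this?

Direct tests could reveal a shift that the principal components obscure, but they would still use only the cells PaceQuant recognized. If it struggles with large, elaborate cells, your second mutant loses the very cells that distinguish it. Your first mutant proves sensitivity only to reduced lobing. The essential addition is a sample selected without the software.

1. Superimpose the automatic boundaries on the raw files. For each line, count complete, in-focus cells that are absent or cut into pieces, and note whether they are large and lobed.
2. Have someone conceal the genotypes. In ImageJ, place a diagonal across each of the same fields and outline every complete, in-focus cell it contacts, however awkward. Aim for 60 to 100 or more cells per line in each planting, spread over your ten plants.
3. Record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). The last two generally fall as lobing increases.
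4. Plot both methods' distributions for each line, watching the large-area and low-circularity ends. Diagonals intercept big cells more often, so also contrast recognized and overlooked cells within the hand-drawn set. Mismatched values for the same cell indicate differences in boundary placement.
5. Calculate mutant minus parent with each method, taking plants as replicates. If recognition depends on shape or the estimates differ, adopt the hand-drawn measurements. Avoid a constant correction, because the error can vary with shape.
6. Keep the automatic lobe counts, lobe widths and principal components, labeled as describing detected cells only. Call lobing unaltered only if the hand-drawn sample's confidence interval excludes a meaningful effect.

Support for this bias is narrow, resting partly on visual inspection of Arabidopsis images, so your mutant may well be normal. If nearly all eligible cells are correctly outlined and the methods agree from the simplest shapes to the most complex, the automatic results should be enough.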